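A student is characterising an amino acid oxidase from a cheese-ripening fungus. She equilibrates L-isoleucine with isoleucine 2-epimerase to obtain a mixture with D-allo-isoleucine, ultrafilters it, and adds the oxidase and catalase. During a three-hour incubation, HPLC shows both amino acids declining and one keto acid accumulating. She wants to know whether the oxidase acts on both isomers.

Question 1. What do the two declining peaks establish?

Provided both are stable without oxidase, they show that at least one isomer is accepted. Ultrafiltration may leave enough epimerase to replenish that isomer from its partner, so even a strictly stereospecific oxidase could exhaust both.

Question 2. Does the single product settle the matter?

It does not. One product from two disappearing isomers normally points to interconversion, but this oxidation erases the stereocentre that distinguishes them. Either would give the same keto acid, so she needs reactions shown to be free of epimerase activity.

Question 3. How should she obtain and interpret those reactions?

She should disturb the filtrate's equilibrium with fresh L-isoleucine and look for new D-allo-isoleucine over three hours without oxidase. Any activity must be removed by different means and the test repeated. She should also give the oxidase each pure isomer separately, checking that the preparation does not itself epimerise them. An isomer qualifies if its loss under those conditions matches keto acid formation and oxygen uptake, relative to an oxidase-free control.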